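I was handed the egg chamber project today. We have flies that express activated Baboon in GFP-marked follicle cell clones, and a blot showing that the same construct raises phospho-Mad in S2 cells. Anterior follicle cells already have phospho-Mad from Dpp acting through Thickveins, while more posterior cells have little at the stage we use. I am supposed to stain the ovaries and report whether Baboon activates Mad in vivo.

First I need two separate predictions: what Baboon makes, and what it does to the signal already there. My stain will be its direct output plus whatever Thickveins signal remains. The blot speaks only to the first, since unstimulated cells have little to lose.

What do the pathways share? Both use the type II receptor Punt, which I am leaving at its normal level. Excess Baboon could tie it up. Baboon also prefers dSmad2, which could keep it from phosphorylating Mad. If both hold, my clones should be darker than their neighbors, and hunting for bright ones would mislead me.

So I will map clones by GFP and score anterior ones for loss and posterior ones for gain. Unmarked anterior cells will tell me whether the stain worked. Thickveins RNAi will show me what real loss looks like.

If the signal falls, my key cross adds Punt to activated Baboon, alongside Punt alone. Titration predicts recovery, possibly beyond normal. Extra Punt might also just make Baboon more active, so I can only call titration probable.

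Substrate competition needs its own test. I will deplete dSmad2 with and without the transgene, using RNAi or a protein null, since a missense protein might still compete. If only the combination lights up, I will repeat it with Thickveins knocked down. Persistent staining would support direct phosphorylation of Mad.

Then I will examine baboon mutant clones. If their pattern is normal, I have no grounds for saying that Baboon ordinarily restrains Dpp signaling.

The evidence for this sort of suppression is thin and qualitative, so I should check weak and strong expression myself. Plentiful Punt could prevent it, and scarce dSmad2 could let direct output win. I will score each stage separately and avoid inferring earlier signaling from the finished eggshell.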